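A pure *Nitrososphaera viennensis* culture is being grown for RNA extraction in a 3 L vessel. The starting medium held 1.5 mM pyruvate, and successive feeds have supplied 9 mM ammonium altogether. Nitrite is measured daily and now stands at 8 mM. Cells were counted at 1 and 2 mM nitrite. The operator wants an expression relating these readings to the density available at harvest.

During growth, oxidation yields cells proportionally, so X = X₀ + Y(N − N₀), where X is density, N is nitrite, and Y is the early slope.

Oxidation also generates peroxide, which consumes pyruvate. If pyruvate runs short at nitrite level L, division can cease while oxidation continues, giving X = X₀ + Y(min(N, L) − N₀). Beyond L, straight extrapolation overcounts by Y(N − L).

Keeping L out of reach therefore requires pyruvate proportional to ammonium. The provisional factor is at least 0.5, meaning 4.5 mM here. Add the missing 3 mM and recount, because nitrite cannot reveal L.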